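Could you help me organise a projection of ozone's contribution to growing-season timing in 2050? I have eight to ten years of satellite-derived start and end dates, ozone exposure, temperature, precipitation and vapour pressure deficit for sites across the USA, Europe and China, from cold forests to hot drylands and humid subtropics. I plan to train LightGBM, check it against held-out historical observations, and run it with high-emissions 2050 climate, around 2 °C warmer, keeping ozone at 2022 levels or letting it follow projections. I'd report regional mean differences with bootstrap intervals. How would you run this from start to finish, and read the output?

The quantity to estimate is the difference between two predictions sharing the same 2050 climate, one with projected ozone and one with 2022 ozone. It measures the contribution of ozone change, rather than ozone's total effect.

One concern is that trees give flat predictions beyond their training range. This would matter if much of the projected climate lacked historical analogues. However, sites spanning cold forests to hot drylands cover a temperature range many times larger than 2 °C, with similarly broad moisture ranges. Most future conditions should therefore resemble existing ones elsewhere. The hottest or driest sites are the likely exceptions, and should move regional means little unless concentrated in one region.

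A more consequential uncertainty is attribution. Ozone covaries with heat, dryness and urbanisation, so accurate predictions need not imply a correct ozone response. Since its effect is probably small, modest confounding could alter its size. Comparing the fitted response with a within-site analysis tests this.

The workflow starts with fixed seasonal predictor windows that precede the events, then separate models for start and end dates, using absolute climate values, vegetation type and elevation. Validation should hold out whole sites and whole years, and compare models with and without ozone. Next, climate and ozone projections are bias-corrected against the historical inputs, and sites lacking joint analogues are flagged. Both scenarios are then run, differenced by site and averaged regionally, with and without flagged sites. Bootstrapping should resample sites and refit the models.

The plan is workable, and extrapolation is unlikely to overturn it. Positive start differences mean later green-up, negative end differences mean earlier senescence, and the end difference minus the start difference gives the change in season length. These are model-based estimates conditional on the scenario, most credible where within-site results agree, and their intervals omit uncertainty in the projections themselves.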